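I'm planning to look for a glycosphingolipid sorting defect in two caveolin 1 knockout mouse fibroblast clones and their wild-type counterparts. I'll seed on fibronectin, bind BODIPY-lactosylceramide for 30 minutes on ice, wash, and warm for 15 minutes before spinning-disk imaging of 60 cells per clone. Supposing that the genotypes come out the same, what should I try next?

Best answer. Ask how much work your assay gives the missing pathway. When conditions are easy enough for other routes to cope, removing one changes little, however many cells you count. Mould geneticists see this with the regulator LaeA: mutants keep making certain compounds on rich medium, possibly through a bypass, and show their dependence on leaner medium.

Your easy condition is a small dose followed for a short time. Caveolae bud slowly, so other pathways probably handle most of it, and you could end up discarding a real phenotype.

Unlike the mould, your cells need to be given more. The defect can show after sustained excess while remaining invisible at 15 minutes. Keep 5 µM albumin-complexed probe in the medium for 3 hours at 37 °C, wash, and chase for 1 hour, with 20 nM LysoTracker toward the end. A longer chase after your cold pulse is no assured substitute, since it supplies nothing further.

Look for a perinuclear pool in wild type and bright lysosomal puncta in knockouts. Labs have had mixed results, so see whether it holds in both clones. Repeat your short assay alongside, where agreement would argue against unequal early uptake.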